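On a blot of unfolded proteins, an antibody against the enzyme PKM2 can look perfectly selective. Put it into a native cell extract, though, and it can also catch the close relative PKM1. Whatever partners come down with either enzyme are then credited to PKM2 alone.

Now think about Arctic seawater. PCR primers regarded as specific to one diatom genus also match a cold-water diatom from another. Its product is a plausible size, so you count a species that doesn't belong. The chemistry differs, but both tools earned the word "specific" in one setting and were trusted in another.

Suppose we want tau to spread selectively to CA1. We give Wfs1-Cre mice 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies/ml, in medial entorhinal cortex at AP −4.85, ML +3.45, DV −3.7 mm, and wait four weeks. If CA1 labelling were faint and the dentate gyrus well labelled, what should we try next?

Notice that we have also left the choosing to a single selector, and a selector takes whatever qualifies in the place where you put it. The driver is our antibody or primer pair. The tissue around the needle is our extract or seawater. And the extra catch? Possibly Wfs1-positive stellate cells wired to the dentate, though that hasn't been proved. We could end up discarding a sound mouse line as leaky.

Here the comparison has a limit. You might replace a cross-reacting antibody, but Cre may be reporting Wfs1 quite faithfully.

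So change the depth. Wfs1-Cre by itself doesn't restrict spread to CA1. At these coordinates, DV −3.7 gives dentate spread with weaker CA1 labelling, while −3.3 gives CA1-selective spread. No analogy supplies those numbers, and they mark no sharp border. Pilot both with a Cre-dependent reporter, stain for Wfs1 and reelin, and see where the axons end. If the dorsal ones favour CA1, repeat the tau injections at −3.3 with the dose unchanged.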